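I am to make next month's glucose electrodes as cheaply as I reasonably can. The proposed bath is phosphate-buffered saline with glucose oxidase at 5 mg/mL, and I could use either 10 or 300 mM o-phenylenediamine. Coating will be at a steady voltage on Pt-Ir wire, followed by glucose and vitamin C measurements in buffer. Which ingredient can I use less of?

I should economize on enzyme first. With 300 mM monomer, 1 mg/mL gives about the same sensitivity as 5, sacrificing roughly a quarter of the maximum current. Dropping monomer to 10 mM costs about 50-fold in sensitivity, and vitamin C blocking would barely change to warn me. Labs disagree, though, so I'll first make several electrodes at each monomer level with 5 mg/mL enzyme. I'll compare glucose slopes and vitamin C-to-glucose current ratios at 1 mM each. If 300 mM clearly gives steeper slopes and lower ratios, I'll use it with less enzyme. Otherwise I'll use 10 mM.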